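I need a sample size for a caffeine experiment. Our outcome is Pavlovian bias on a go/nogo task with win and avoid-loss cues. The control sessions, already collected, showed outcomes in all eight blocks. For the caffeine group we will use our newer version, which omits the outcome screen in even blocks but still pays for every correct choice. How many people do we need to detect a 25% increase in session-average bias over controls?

Change the comparison before calculating, because the new version could supply much of your target effect. Without feedback, people tend to press less mainly for loss cues. If that raises bias by around 40% in half the blocks, the session average rises around 20% with no caffeine effect. Overall accuracy may even improve, so it will not warn you.

Ideally, randomize new participants to caffeine or placebo on one version. Comparing only odd blocks with your old controls is a weaker fallback, since their learning histories differ.

The size of the feedback effect is uncertain, so pilot the new version. Compute (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) per person and block type, and compare types with block number as a covariate. Look at all four accuracies, remembering that lower perceived control and simple caution can both raise this score.

Then choose one block type as primary. For 80% power at a two-sided 5% level, recruit about 16 × (SD/Δ)² per group, where SD is that score's between-person standard deviation and Δ is a quarter of its placebo mean.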